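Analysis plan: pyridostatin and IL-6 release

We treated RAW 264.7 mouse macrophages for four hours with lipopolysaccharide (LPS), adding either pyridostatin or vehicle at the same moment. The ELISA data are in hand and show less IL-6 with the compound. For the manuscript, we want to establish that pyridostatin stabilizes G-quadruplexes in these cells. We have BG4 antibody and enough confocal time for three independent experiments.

The primary contrast will be pyridostatin against vehicle in cells that receive no LPS. We will not base it on the ELISA groups, because LPS added with or before pyridostatin can erase the rise in BG4 signal while cytokines remain suppressed. An active compound could then be scored as inactive.

The cell line, dose and four-hour exposure will match the ELISA. We will first confirm viability at that dose with LPS present, since the combination can be more toxic than the compound alone.

We will measure BG4 intensity in each nucleus and calculate, for each experiment, R = treated mean / vehicle mean. An R above one in all three experiments will support stabilization.

Spare coverslips will receive LPS alone or both agents together. Evidence for the interference is limited to one macrophage line, and these groups will reveal whether ours shares it. A flat result there will not overturn a positive primary contrast.

We will not infer that quadruplexes remain elevated during stimulation, or that they cause the fall in IL-6.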